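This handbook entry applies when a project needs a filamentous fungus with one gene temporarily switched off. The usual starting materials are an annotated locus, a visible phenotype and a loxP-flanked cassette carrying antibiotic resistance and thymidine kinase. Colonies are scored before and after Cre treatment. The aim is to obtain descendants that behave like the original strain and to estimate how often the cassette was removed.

A restored colony's phenotype reflects both excision and the scar that remains. In short fungal introns, that scar can substantially weaken function despite preserved splice signals.

1. Insert about 7 bp upstream of a well-supported start codon, deleting nothing. The cassette can silence the gene from here too, and the scar is often much gentler.
2. Draw the excised allele from directly repeated loxP sites. Minimise cloning remnants and exclude new start codons, which could divert translation.
3. Purify the transformant and verify phenotype loss, since wild-type nuclei mimic restoration.
4. Give protoplasts Cre protein and select on fluorodeoxyuridine, titrating from about 60 µg/L. Include a no-Cre control to reveal background.
5. Run PCR with two flanking primers and one cassette primer. Excision gives the wild-type length plus the scar, and an accompanying cassette band suggests mixed nuclei.
6. Grow several excisants, the disrupted parent and wild type from equal inocula. Set the scoring day and threshold from onset and intensity, so that slow recovery is counted.

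The placement advice has a small evidence base and mixed support elsewhere, so use step 6 to test it for each gene.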